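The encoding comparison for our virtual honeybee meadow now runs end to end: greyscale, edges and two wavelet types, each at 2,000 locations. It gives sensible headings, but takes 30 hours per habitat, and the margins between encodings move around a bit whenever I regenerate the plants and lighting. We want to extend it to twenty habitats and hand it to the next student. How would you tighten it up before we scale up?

I'd make it faster, then spend the savings on replicate meadows, since the shifting margins mean one scene can't rank close encodings.

1. Profile a short run. Render each panorama once for all encodings, and use FFT cross-correlation for squared differences wherever rotation is just a column shift.
2. If your sky is bright, add greyscale with the sky zeroed in both views, checking that this reduces skyline contrast. Edges and wavelet details already discard uniform sky, so credit them only if they beat this baseline too.
3. Subsample your existing results to 200 and 500 locations, keeping the smallest set whose sampling error is well below the variation between scenes.
4. Start with ten plant layouts per habitat under three lighting conditions, seeded separately. Report paired differences between encodings with confidence intervals, treating layouts as replicates.
5. Package it as one resumable command with a configuration file, pinned dependencies and a five-minute test with known output.

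Have the next student run one habitat unaided before launching all twenty.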